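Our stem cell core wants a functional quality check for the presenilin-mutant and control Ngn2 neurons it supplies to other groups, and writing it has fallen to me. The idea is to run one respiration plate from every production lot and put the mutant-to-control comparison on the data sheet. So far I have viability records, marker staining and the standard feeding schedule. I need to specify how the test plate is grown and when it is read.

I should specify B-27 minus antioxidants from day 5, for both genotypes, as the primary test condition. Antioxidant-rich feeds can disguise the mutant's lower spare capacity (maximal divided by basal respiration), making a good lot appear to lack its phenotype. I will schedule readings for days 12 and 20, because lots made with Ngn2 alone may separate only at day 20, versus day 12 with miR-9/9* and miR-124 added. Labs disagree on this effect, so I must confirm it alongside complete B-27 wells before it becomes a release criterion.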